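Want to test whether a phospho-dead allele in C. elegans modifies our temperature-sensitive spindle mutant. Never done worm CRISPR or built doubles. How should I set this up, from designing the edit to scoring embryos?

I'd edit the endogenous gene in N2, then cross it in. If the two genes are tightly linked, inject the spindle mutant directly instead.

Choose a guide cutting within about 10 bases of the site. Order a single-stranded repair oligo with 35-base arms, carrying the alanine change, a silent PAM or seed mutation and a diagnostic restriction site. Inject 20 to 30 young adults with Cas9 protein, guide RNA and the oligo, using dpy-10 co-CRISPR as a marker. Injection takes practice, so borrow an experienced hand or outsource it. Single the roller F1s, screen by PCR and digest, sequence homozygotes, and outcross two independent lines twice.

Cross phospho-dead males to spindle mutant hermaphrodites at 15°C, let the F1s self, and genotype about 48 singled F2s after they lay. Expect one double in 16 if unlinked. If doubles are inviable, keep one allele balanced.

First find a temperature giving the spindle mutant 30 to 70% hatching, so that you can see either enhancement or suppression. Shift ten L4s each of N2, both singles and the double, let them lay individually, remove the mothers, and count unhatched eggs and larvae 24 to 36 hours later. Repeat three times, compare the double with the product of the singles' viabilities, and film first divisions by DIC if they differ.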